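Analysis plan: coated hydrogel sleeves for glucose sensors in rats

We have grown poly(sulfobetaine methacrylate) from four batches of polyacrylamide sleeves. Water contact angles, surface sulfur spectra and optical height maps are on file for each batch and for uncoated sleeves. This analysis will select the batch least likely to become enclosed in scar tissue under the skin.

We will rank batches with sulfur-confirmed grafting by RMS roughness, using identical settings, and reject any rougher than uncoated sleeves. Contact angle will not decide, because micrometre brushes can wet perfectly yet roughen a gel and provoke more fibrosis than no coating. Rejected batches will be remade with free, sacrificial initiator, targeting about ten repeat units (conversion × [monomer]/[free initiator]). Their contact angles may barely change. The evidence comes from another zwitterion in mice, and roughness is only the likely cause, so we will check capsules against uncoated controls.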